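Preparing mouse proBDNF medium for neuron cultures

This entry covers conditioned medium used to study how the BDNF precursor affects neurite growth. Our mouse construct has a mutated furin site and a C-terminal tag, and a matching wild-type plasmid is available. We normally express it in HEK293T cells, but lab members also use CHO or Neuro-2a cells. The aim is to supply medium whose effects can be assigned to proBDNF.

Qualify each producer line before using its medium. A mutation that blocks cleavage in one host can be bypassed by another host's proteases. Human GDF15 R193A still gives mature-sized protein in Caco-2, possibly through a second motif at residues 209–212. That mechanism is untested, and it does not tell us whether BDNF will escape.

1. Search the full precursor for two arginines separated by two residues. Include the mature domain, because backup sites may lie there. Matches are only candidates, as folding can bury them.

2. Predict fragment masses using 0.11 kDa per residue, plus tags and glycans. Check which fragments retain the epitope, because the others will be invisible. A cut near the normal site can mimic ordinary mature BDNF.

3. Transfect empty vector, wild type and mutant into every intended producer, alongside a line where the mutant is already verified, if available. Never skip this step, because resistance in another host does not qualify yours.

4. Run conditioned medium on a reducing gel and probe for the tag. Medium is what the neurons receive, and lysates can conceal processing. The tag distinguishes the construct from endogenous BDNF.

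5. Record the processed fraction, which is mature signal divided by the sum of mature and precursor signals. Compare mutant and wild type within a line, since baseline processing differs. Any precursor retained in the matrix will inflate the value.

6. If a mature-sized band remains, apply convertase and metalloproteinase inhibitors separately to distinguish the enzyme classes. Identify the fragment's N-terminus or mutate the suspected second site. Confirm that a double mutant is secreted, because failed secretion also removes the band.

7. Release medium as precursor-only when mature protein is negligible. Otherwise, change the producer or construct, since the neurons could be responding to mature BDNF.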